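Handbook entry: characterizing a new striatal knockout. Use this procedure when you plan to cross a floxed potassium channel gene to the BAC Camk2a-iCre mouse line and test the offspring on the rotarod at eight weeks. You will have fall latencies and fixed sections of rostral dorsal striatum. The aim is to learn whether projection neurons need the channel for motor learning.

1. Expect deletion in cholinergic interneurons too, because this driver recombines in roughly 80% of them in the striatum.
2. Co-stain matched knockout and Cre-negative littermate sections for the channel and choline acetyltransferase (ChAT), since these rare cells are easily overlooked.
3. Count cells positive for each marker separately per square millimeter. Channel loss with preserved ChAT density indicates deletion in surviving neurons.
4. If the interneurons lose the channel, they may contribute to any learning deficit, so run a more selective manipulation before crediting projection neurons.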